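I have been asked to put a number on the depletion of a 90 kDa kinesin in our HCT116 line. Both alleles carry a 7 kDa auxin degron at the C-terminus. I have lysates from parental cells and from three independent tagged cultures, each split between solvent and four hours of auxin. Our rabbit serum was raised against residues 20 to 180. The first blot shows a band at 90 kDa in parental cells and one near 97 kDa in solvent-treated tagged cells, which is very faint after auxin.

What matters most is to measure the loss against a visible fusion band in tagged cells without auxin. I have that band, and it sits where 90 plus 7 says it should.

I would hesitate if the serum had been raised against a short C-terminal tail. Such a serum can depend on the free end of the chain, so attaching a degron can erase the signal with no degradation at all. Ours was raised against residues 20 to 180, hundreds of residues from the junction, and it plainly binds the tagged kinesin. There is no reason to order another antibody. Ordinary densitometry will do.

1. I will run each solvent and auxin pair side by side at equal total protein, with parental lysate as a size reference.
2. On the same gel I will load twofold dilutions of solvent-treated tagged lysate, to find the linear range and the smallest detectable amount of fusion.
3. I will stain for total protein, probe with our serum and take an unsaturated image.
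4. I will look at the 90 kDa position for untagged kinesin, and further down for fragments that persist in auxin, since a piece cut away from the degron could survive.
5. I will subtract local background from each fusion band and divide by the total protein signal for its lane.
6. For each culture I will calculate depletion as 1 − (normalised auxin signal / normalised solvent signal), then report all three values and their mean.

If the auxin band is weaker than my lowest reliable dilution, I will give a bound. For example, a limit of one sixteenth would let me say that more than about 94% is gone.

The fading band means what it appears to mean. Auxin is depleting the kinesin, and I only need to measure by how much.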